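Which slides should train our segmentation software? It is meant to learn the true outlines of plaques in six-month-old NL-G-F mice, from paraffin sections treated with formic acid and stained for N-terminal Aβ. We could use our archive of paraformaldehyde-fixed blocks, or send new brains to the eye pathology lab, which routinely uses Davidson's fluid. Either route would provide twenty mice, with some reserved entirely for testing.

Best answer: Overfitting is what everyone asks about, but holding out whole animals will expose it. Consider instead that your reference boundaries come from chemically treated specimens. When preparation softens an edge, perhaps because the structure was too weakly secured, it does so throughout the collection, and testing on more of that collection won't show the error.

In this line, paraformaldehyde followed by formic acid makes N-terminal Aβ staining look diffuse. Software trained on your archive could score well while learning that haze as plaque anatomy. Davidson's gives solid plaques, although the evidence is qualitative and the mechanism unsettled.

Take the second route. Perfuse with PBS and immerse immediately for one day in 37% formaldehyde, 95% ethanol, glacial acetic acid and water at 2:3:1:3. Retrieve with 98% formic acid for four minutes. In a few mice, fix the opposite hemisphere in paraformaldehyde and image it identically. Compare those pairs before defining any "diffuse" class, and keep features that depend on fixative out of your biological labels.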